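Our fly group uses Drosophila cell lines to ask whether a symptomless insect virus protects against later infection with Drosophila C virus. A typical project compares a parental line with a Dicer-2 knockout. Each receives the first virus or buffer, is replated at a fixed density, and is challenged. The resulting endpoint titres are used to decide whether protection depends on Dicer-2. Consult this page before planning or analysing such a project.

Establish that both lines tolerate the first virus before drawing any conclusion about the gene. A virus may be symptomless only because RNA interference restrains it. Knockouts that sicken will produce little challenger and appear protected, even if their real protection is gone.

1. Make the parental line your main model, because its antiviral defence is intact.
2. Keep buffer-treated and first-virus-only wells of both lines until the final harvest. Cells can deteriorate after replating, and equal titres in challenge-only wells say nothing about that deterioration.
3. Examine these wells by microscope and by MTT, since appearance alone can miss losses. Express each line's viability as 100 × infected signal / its own buffer-treated signal.
4. Challenge at matched densities and express protection as log10(challenge-only titre / pre-infected titre). Always show viability alongside it. Mark titres near the detection limit, where differences get compressed.
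5. Add an unrelated challenger. If it is suppressed only in sick cultures, suspect a general failure of the cells. Broad protection alone does not prove damage.
6. Establish persistent infections, passaging until growth and appearance are normal and titres are steady. Allow roughly 10–30 passages, and expect that some knockouts may not survive. Recovered cultures show whether protection exists without obvious injury, but they may also make much less of the first virus, so they do not isolate the effect of damage.
7. Let viability govern the conclusion. When the lines are comparably healthy, compare protection directly. When the knockout is both sicker and more suppressive, report probable cytopathic effects and leave Dicer-2's role open. Even "protection occurs independently of Dicer-2" goes too far on those acute data. Without viability readings, state that damage is the main untested explanation.

This guidance rests on correlations from a single mosquito virus system. Steps 2 and 3 show how far it applies to fly cells.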